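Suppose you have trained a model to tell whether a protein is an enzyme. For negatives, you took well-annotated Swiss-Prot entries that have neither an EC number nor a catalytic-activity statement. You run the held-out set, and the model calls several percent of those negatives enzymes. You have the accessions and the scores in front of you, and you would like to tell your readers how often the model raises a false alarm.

Grade your negatives by their other annotations before interpreting that number. Two empty fields do not rule out catalysis. Perhaps one in ten such proteins shows signs of it elsewhere, though evidence for that share is thin, so count your own. Without viewing predictions, sort them into explicitly catalytic by Gene Ontology, probably catalytic by name or family, supported as noncatalytic, and unresolved. Then compare how often each group is flagged. Calls concentrated in the first two point to faulty labels, while calls in the third are probably your model's mistakes.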